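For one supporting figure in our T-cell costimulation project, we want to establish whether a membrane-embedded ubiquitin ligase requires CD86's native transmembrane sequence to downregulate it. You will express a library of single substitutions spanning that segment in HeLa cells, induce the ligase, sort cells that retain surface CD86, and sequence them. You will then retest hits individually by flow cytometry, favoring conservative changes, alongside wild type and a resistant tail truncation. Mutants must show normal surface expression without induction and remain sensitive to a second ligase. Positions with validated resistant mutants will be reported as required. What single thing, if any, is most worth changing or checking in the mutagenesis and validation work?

Your sort registers CD86 remaining on the surface after induction. Cells that failed to induce the ligase would look resistant, as would those overproducing CD86, but individual retesting alongside wild type and the requirement for normal basal expression should remove those hits. Misfolding or a general inability to be internalized is addressed by surface expression and sensitivity to the second ligase. A validated hit will therefore very probably be specifically resistant to your ligase.

That resistance can still arise in two ways. The substitution may remove something the ligase needs, or it may introduce something the ligase cannot tolerate. A ligase that recognizes CD86 elsewhere and accepts almost any ordinary helix could be obstructed by a new side chain, or by a mutation that promotes helix self-association. Such a mutant could reach the surface normally and remain sensitive to a second ligase that engages it differently. Favoring conservative changes reduces this risk, but even an added methyl group or altered branching can change packing within a membrane. The tail truncation only shows that you can detect resistance.

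Seeing many different substitutions confer resistance at one position would favor a true requirement. However, every library member retains almost the whole native helix, so none directly tests whether the ligase can do without it. Replacing the segment does. If CD86 with an unrelated helix is still downregulated, the native sequence is dispensable, however convincing the point mutants look. If it resists while passing your existing controls, the requirement is supported and the scan helps locate it. Replacement would also reveal a requirement spread too diffusely for single substitutions to disrupt.

The main remaining risk is thus reporting interference by a new residue as a need for the original one. I would add whole-segment replacement to the flow validation, using two unrelated transmembrane helices of matching length with CD86's flanks intact, and make the word "required" conditional on that result.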